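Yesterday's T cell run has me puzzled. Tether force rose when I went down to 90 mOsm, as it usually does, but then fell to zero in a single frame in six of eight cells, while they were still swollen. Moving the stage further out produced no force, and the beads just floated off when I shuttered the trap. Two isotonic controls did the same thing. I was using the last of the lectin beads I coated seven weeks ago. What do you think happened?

Most likely the tethers detached from the beads because the lectin coating has aged. An instant drop to zero, no force on further extension and a freely drifting bead all mean that the connection was lost. If tension had simply relaxed, the tether would still draw the bead back. The two isotonic failures point away from swelling itself, although the higher force would break a weak attachment sooner.

I'd consider these causes, in order:

1. The beads have lost binding activity. Seven weeks is long enough for lectin to deteriorate or, if passively adsorbed, come off. Coat a fresh batch, preferably covalently, store it at 4 °C and use it within a week or two.

2. Binding was weak in yesterday's conditions. If the lectin is concanavalin A, it needs bound calcium and manganese, so avoid chelators. Glucose and serum glycoproteins can also compete with it, so wash the cells well and check for buffer changes.

3. Some cells lysed. This is plausible at 90 mOsm, but wouldn't explain the controls. Look in the recordings for sudden loss of contrast, or add propidium iodide next time. If they are leaking, try 120 to 150 mOsm. Near 150, surface folds may supply enough membrane for the cells to swell without a lasting rise in tension. This varies with cells and conditions, so check on a few cells that the force still rises.

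The quickest test is to pull about five tethers with fresh beads in isotonic buffer, holding each for the full length of your experiment, then repeat at 90 mOsm. If they hold, carry on. If they fail in both, remake the buffer and try a new lectin stock. If they fail only in swollen but intact cells, lengthen the contact by a second or two, watching for double tethers. The fallback is streptavidin beads on lightly surface-biotinylated cells, which usually grip more strongly.

Yesterday's traces should be usable up to the break, provided the cells were intact. Treat everything afterwards as missing rather than zero, or the average will show a false recovery. The peak may also be underestimated, because the tethers under most load tend to go first.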